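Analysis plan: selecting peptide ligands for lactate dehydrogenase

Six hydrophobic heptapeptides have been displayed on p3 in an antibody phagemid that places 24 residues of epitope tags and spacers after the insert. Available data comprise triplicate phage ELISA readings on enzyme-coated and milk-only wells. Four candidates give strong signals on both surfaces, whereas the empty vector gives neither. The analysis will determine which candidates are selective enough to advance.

No candidate will be classified as nonspecific from these readings alone. Background can arise from the peptide and linker together, which the empty vector does not test.

Each affected peptide will be rebuilt with only three alanines before p3. Both versions, and their respective empty vectors, will be titrated at equal virion concentrations on enzyme and milk. Candidates that lose background but retain enzyme binding will advance in the short format. Persistent background will prompt tests of plastic and blocker binding. Because supporting evidence is limited, rescue will be assessed separately for each peptide.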